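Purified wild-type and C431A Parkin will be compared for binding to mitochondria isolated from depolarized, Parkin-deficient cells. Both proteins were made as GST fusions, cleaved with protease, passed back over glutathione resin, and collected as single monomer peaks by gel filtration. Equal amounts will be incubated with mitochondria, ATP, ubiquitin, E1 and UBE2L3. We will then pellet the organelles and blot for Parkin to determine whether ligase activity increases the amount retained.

The amount of Parkin on mitochondria depends on the available phospho-ubiquitin and on how many Parkin molecules each docking event brings. An attached GST dimer can therefore let a dead enzyme accumulate and obscure the contribution of catalysis. Here the GST has been removed and both proteins are monomeric, so we will compare them directly.

1. Each mitochondrial preparation will be split between wild type and C431A, with identical incubation and washing.
2. Mitochondria from vehicle-treated cells will define background binding, and reactions without organelles will reveal any protein that sediments alone.
3. Parkin bands will be measured within the linear range and divided by a matrix marker, such as HSP60, to correct for recovery. The matching vehicle value will then be subtracted.
4. We will report the paired difference between the proteins across three independent mitochondrial preparations.

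Lower retention of C431A will support the usual interpretation that active Parkin deposits ubiquitin, which PINK1 phosphorylates to create further docking sites. Some mutant binding to existing phospho-ubiquitin is compatible with that conclusion.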